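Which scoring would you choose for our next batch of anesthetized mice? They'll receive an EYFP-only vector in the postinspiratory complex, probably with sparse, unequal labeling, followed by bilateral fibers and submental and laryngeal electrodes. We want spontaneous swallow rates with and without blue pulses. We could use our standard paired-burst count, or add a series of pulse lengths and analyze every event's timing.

Uneven labeling plus a simple event count sounds like a setting where a circuit gets partly recruited and its jumbled output is mistaken for the real behavior. With sparse ChR2 at this site, light can evoke bursts in both muscle groups that peak larynx first and follow pulse length, possibly through incomplete engagement of the swallow generator. Those have to be scored apart.

But that depends on the labeled neurons being excited by light. Your vector supplies only a fluorescent protein, so however lopsided the labeling, there is no light-gated subset to recruit. The extra pulse series would address a problem these mice lack. Go with your standard count, and compare rates within each animal.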